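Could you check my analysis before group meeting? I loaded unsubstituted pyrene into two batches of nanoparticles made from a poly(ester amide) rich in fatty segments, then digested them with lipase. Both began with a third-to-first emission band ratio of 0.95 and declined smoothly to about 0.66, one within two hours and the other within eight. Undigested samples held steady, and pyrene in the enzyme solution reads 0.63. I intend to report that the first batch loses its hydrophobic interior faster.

Your starting ratio of 0.95, far above the aqueous value, shows that the free pyrene occupies a nonpolar interior. Degradation can raise I_III/I_I when pyrenylmethyl end labels in poly(ester amide) particles begin at a water-like 0.61, but your probe does not start there. Go ahead and read the decline as increasing exposure to water. Plot both curves with their controls, and compare the times taken to reach the midpoint, about 0.80. The earlier crossing supports your conclusion that the first batch loses its hydrophobic environment sooner.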